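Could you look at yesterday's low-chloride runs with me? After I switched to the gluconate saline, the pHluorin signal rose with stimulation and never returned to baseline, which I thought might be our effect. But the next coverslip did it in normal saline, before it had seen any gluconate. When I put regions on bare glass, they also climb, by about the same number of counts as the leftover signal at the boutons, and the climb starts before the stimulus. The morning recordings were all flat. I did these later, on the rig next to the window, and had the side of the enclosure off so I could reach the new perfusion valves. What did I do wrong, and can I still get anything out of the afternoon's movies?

Almost certainly, daylight got in through the open side of the enclosure. A climb that appears on bare glass, starts before stimulation and happens without gluconate is changing background. Since it matches the leftover counts at the boutons, your cells probably recovered normally underneath it.

To confirm, record a saline-only chamber at a similar time of day with the excitation off, first with the side open and then closed. Cover and uncover the window during each recording. If that makes no difference, check for indicator LEDs on the new valves, then repeat with excitation and perfusion on to look for something fluorescent washing in. For future runs, move the valves outside or reach them through blackout cloth.

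The movies are probably salvageable, because stray light simply adds counts. Go back to the raw files and, frame by frame, subtract the mean of a nearby cell-free region from each bouton's mean. Use local regions because the leak may be uneven, and do this before calculating ΔF/F or normalizing to the peak. Avoid fitting a slope to the bouton trace itself, which could remove real slow recovery.

The correction has worked if the prestimulus baseline is flat, a second blank region stays flat after the same subtraction, and the normal saline runs resemble the morning's. Drop any movies that saturate the camera or still drift before the stimulus. Expect somewhat noisier traces, since subtraction can't remove the extra shot noise.

As for gluconate, the raw plateau isn't evidence of an effect, but a slower decay could still emerge after correction. Treat that as preliminary and repeat control, gluconate and washout on one coverslip with the enclosure shut. Match free calcium if you haven't already, because gluconate binds it and can change the kinetics that way.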